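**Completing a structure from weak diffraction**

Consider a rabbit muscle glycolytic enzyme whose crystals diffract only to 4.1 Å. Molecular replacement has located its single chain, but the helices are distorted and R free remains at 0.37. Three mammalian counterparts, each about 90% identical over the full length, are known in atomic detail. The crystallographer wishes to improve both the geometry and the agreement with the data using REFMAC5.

An addition that costs no parameters can still do harm. At resolutions poorer than 3 Å, riding hydrogens commonly worsen R free in REFMAC5 by roughly half a percentage point, so refinement begins with MAKE HYDROGEN NO. Automatic X-ray weighting is retained, as it usually outperforms a cautious fixed weight.

Restraints are then applied in succession. ProSMART restraints from the counterparts first guide 40 cycles, with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. A new 20-cycle run exchanges them for jelly-body restraints at sigma 0.01, allowing the corrected model to adjust to the measurements.

The sequence is repeated with the most similar references, the least similar, and all together. The preferred result minimises R free + c × (best MolProbity percentile − its own percentile), where c is the R free range divided by the percentile range, or zero for identical percentiles. Ramachandran statistics and difference maps still require inspection.

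The hydrogen penalty has no established cause and may not extend to other software or later versions. Paired runs will settle a doubtful case.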